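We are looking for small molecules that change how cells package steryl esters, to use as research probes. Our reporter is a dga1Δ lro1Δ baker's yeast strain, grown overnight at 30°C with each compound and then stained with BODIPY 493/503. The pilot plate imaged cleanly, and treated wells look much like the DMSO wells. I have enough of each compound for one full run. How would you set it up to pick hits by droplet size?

Move the growth and treatment step to 37°C for 24 hours, and validate that change before spending your compounds. Your reporter stores little steryl ester at 30°C and has only a few small droplets. Even a compound that completely disabled seipin might resemble DMSO. Warmer growth supplies more ester and more droplets, making that kind of defect pronounced.

First run the reporter and its sei1Δ derivative with DMSO at both temperatures, using three independent cultures each. Start at OD600 0.1 in inositol-free synthetic medium with 2% glucose, shake well, and stain with 1 µg/mL dye. Proceed only if warming increases the reporter's droplet count and clearly separates the deletion from it. The benefit is known for seipin complex mutants, so it is uncertain for compounds and needs this check in plates.

Then put both controls on every plate. Rank wells by the whole diameter distribution, watching both tails, and flag those with poor growth or viability. Retest hits with about 1,500 droplets each. Since heat also changes membrane lipids, confirm them without warming, using galactose-induced ARE1 in cells lacking all four neutral lipid acyltransferases.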